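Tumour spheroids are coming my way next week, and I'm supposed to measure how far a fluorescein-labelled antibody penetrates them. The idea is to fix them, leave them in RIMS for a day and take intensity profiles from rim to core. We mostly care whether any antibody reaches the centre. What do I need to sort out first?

A dark core could fool me. Fluorescein loses brightness in iohexol, which RIMS is full of, so a little antibody might look like none. Cutting the iohexol saves signal, making OPTIClear worth trying, although some loss will persist. I can't assume it wins in spheroids.

I'll image extra labelled spheroids in buffer, split them between the two media, and repeat after a day at matching settings, with unlabelled spheroids for background. Better core signal over background means I change to OPTIClear. Without that improvement, RIMS stays.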